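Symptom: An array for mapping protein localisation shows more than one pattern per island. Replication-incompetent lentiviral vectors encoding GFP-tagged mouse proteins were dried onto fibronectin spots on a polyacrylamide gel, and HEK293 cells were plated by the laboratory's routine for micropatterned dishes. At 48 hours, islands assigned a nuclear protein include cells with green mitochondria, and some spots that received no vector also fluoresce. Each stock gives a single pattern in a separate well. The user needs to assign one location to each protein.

Likely cause: Check whether the plating routine includes a wash before cells are added or after they attach. Although meant to remove strays, either can increase mixing. Undisturbed vector seems to remain mostly on its spot, whereas flowing liquid may carry vector or weakly attached cells across the narrow gaps.

Remedy: Print fresh dishes, hold them on ice and use them that day, with both washes removed. Pipette cells in complete medium gently onto the dry print at about 40% confluence. Allow 30 minutes at room temperature without movement, then transfer carefully to 37 °C and 5% CO₂ without changing the medium. The gel itself restricts growth to the spots.

Verification: Score the fluorescent fraction of cells on vector-free spots on day two or three. If it stays high, look for rough liquid handling or overgrown mounds, which detach easily by day four.

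Limits: This advice rests on limited, qualitative experience with HEK293 cells on this surface. For another cell type, buffer or substrate, compare washed and unwashed dishes from one print run.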